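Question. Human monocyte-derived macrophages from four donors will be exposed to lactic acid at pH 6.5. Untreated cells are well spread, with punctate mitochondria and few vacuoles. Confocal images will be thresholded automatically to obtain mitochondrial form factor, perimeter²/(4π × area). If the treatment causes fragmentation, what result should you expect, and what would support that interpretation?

Model answer. The measurement records only a silhouette, and objects formed in quite different ways can share one. Among plant geminiviruses, two separate shells lying together resemble a properly fused twin particle, so counting pairs overstates correct assembly.

Likewise, a mitochondrion coming apart can resemble two that have joined. Punctate controls already score near the minimum of 1, leaving almost no room for a fall. A dot touching a bud one quarter its diameter scores about 1.5, and confocal optics can hide the neck. Anyone expecting a decrease would mistake this for fusion.

Form factor may therefore rise as these mitochondria fragment. Budding is the probable explanation, although it has not been tracked directly. To establish the direction of change, examine parallel samples by electron microscopy at the same time point. Measure maximum Feret diameter, the longest span of a profile, for 100–150 mitochondria per condition across the donors. If profiles shrink, write "consistent with fragmentation". With a raised score alone, write only "less circular".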